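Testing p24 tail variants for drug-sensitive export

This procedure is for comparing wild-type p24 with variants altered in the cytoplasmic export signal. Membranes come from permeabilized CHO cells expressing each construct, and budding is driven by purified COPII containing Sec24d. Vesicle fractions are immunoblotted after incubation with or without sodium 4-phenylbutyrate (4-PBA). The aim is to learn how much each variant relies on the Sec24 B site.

1. Plan to replace the standard acetate budding buffer. Acetate binds the signal-recognizing B-site arginines in human Sec24a crystals grown at 500 mM acetate. Competition in a Sec24d reaction is only a possibility, but it would interfere with exactly what this assay measures.
2. Prepare 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2. This supports coat-dependent budding, although its performance relative to acetate has not been measured.
3. Permeabilize and initially wash cells in acetate, then give a final wash in the KCl buffer to remove it.
4. Take coat proteins from stocks in 500 mM NaCl, so that adding coat adds no acetate.
5. Run budding in the KCl buffer with 10 mM sodium 4-PBA or 10 mM NaCl, which matches the sodium. Include no-coat tubes to reveal background release.
6. Normalize p24 packaging to syntaxin 5, which reports vesicle yield independently of the B site. Expect the drug to roughly halve the wild-type value, and compare each variant's baseline and drug response against wild type.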